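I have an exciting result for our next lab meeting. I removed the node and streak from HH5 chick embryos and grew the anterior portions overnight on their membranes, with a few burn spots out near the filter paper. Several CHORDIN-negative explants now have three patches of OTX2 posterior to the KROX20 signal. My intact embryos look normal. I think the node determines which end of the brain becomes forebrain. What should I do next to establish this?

Patterns like yours arise when the two sides of a divided neural plate fold on their own. They extend forwards, run into each other and are forced back into the empty slot, taking OTX2 tissue with them. Your distant burns leave room for this, while your intact controls have no slot. The reversal therefore cannot establish a role in polarity.

Repeat the operation with the wound held shut. Draw off yolk and saline, and slide the halves together with an eyelash knife. Set a soldering iron to about 250°C and dot the membrane right around the explant, just outside its edge. Try several distances first to avoid both reopening and scorching. Check the seam, log the axis and allow about 24 hours.

Keep your CHORDIN screen, and add tightly enclosed intact embryos and HH5 explants retaining the node. This remedy rests on illustrative movies and stains, so film both your old and new preparations. If healed, CHORDIN-negative explants put OTX2 first, the node is dispensable for that coarse order after excision.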